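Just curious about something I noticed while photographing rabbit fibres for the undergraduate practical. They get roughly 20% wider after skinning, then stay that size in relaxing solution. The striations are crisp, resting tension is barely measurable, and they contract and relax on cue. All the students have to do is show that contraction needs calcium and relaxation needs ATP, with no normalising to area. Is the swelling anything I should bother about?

No, that's normal, and about 20% in width is typical. In an intact fibre, the membrane and the solutes around it constrain the volume. Skinning removes that osmotic constraint, so the negatively charged filaments move apart and settle at a wider spacing. Crisp striations, very low resting tension and reliable contraction and relaxation all say your fibres are in good shape.

The swelling matters mainly when people study filament spacing or report force per area, since 20% more width means about 44% more area. They can add around 4 to 5% dextran T500 to bring the fibres back to roughly their intact size. Your students will see the calcium and ATP requirements perfectly well without it, so keep the preparation as it is.

Your photographs would make a nice extra question for the handout, though. Ask the students why the fibre swells, and why the membrane had to go before the bath could control contraction.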